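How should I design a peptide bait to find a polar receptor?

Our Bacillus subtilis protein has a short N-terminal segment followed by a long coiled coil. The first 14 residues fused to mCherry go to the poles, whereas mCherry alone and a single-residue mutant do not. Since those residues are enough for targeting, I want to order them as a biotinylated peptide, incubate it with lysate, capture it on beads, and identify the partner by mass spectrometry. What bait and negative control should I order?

Your only evidence that the segment works without its coiled coil comes from an mCherry fusion. That tag seems to self-associate weakly in bacteria, so it may be supplying the pairing you removed. If so, a lone peptide could bind too feebly to recover the receptor, and crowding on beads is no guarantee of suitable pairing. Your diffuse controls would look the same either way, because both lack a functional segment.

Settle this in cells before ordering.

1. Put the segment on superfolder GFP with lysine or arginine at 206. Read the plasmid sequence, as ordinary superfolder has valine there.
2. Build two dimer-promoting counterparts, one with alanine at 206 and the other with tyrosine in place of asparagine 149. Preserve the linker and tagged end. The contrast between these and the monomer determines your bait.
3. Express all three tags alone, and check that the full-length protein reaches the poles with the monomeric one.
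4. Verify by immunoblot that the fusions are uncleaved and similarly abundant. For each, examine roughly 100 fluorescent cells in each of three cultures and calculate the proportion with foci.

If the monomeric fusion localizes, order the simple peptide, with your inactive mutant as the control. It needs no added dimerizer, though it might pair on its own.

If only the two dimerizing GFP fusions localize and the free tags are diffuse, add a leucine zipper to the monomeric fusion. Rescue would justify a zipper-paired bait, with the mutant on the same zipper as its control.

If nothing but mCherry gives foci, you have a tag dependence of unknown cause, and I would fish with the full-length protein.

The direct evidence for this problem is narrow, and pairing was inferred from tag behavior, so your segment may be fine. Even successful rescue would not establish that the native protein is a dimer.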